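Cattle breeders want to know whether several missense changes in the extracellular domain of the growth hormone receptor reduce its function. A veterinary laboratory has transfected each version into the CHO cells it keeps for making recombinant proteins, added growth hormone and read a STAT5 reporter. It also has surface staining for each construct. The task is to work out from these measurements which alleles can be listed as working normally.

Below saturation, signal above background is roughly receptor made × fraction folded and delivered × activity per receptor. The middle term depends on the cell. If production cells raise it for a marginal variant, staining and signal can both look normal, so their agreement cannot clear the allele.

It follows that the host must vary. Retest in bovine liver cells and an unrelated non-production line, computing (variant − vector)/(wild type − vector) from transfection-corrected readings. Require benign-range activity in both. Masking is thinly documented and this mechanism is unproven, but comparing surface-to-total receptor across hosts helps test it.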